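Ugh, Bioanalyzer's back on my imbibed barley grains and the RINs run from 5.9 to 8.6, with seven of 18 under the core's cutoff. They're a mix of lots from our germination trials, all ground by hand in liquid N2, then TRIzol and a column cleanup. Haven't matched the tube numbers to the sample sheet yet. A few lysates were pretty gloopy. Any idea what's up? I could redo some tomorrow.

My best bet is starch and other polysaccharides, given the gloopy lysates. Barley endosperm gels in TRIzol, so the reagent mixes poorly, RNases survive longer and columns clog. Before redoing anything, though, spend ten minutes matching the tubes to the sample sheet, noting lot, storage history, germination, imbibition time, grinding order and which were gloopy.

If the low scores follow gloopiness, change the extraction. Use no more than 50 mg of powder per mL, vortex immediately, and spin at 12,000 g for 10 minutes at 4 °C before adding chloroform to the cleared supernatant. If it still gels, switch to CTAB with chloroform extraction and precipitation in 2 M LiCl. Excised embryos avoid most of the starch, but you would have to change the whole set.

If they follow lot or treatment, the difference may be in the grain. Older or warm-stored seed can carry fragmented RNA while still germinating well, and grains further into germination make more nucleases. Repeating the extraction will then probably return similar numbers. Check those lots for mold too.

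If they follow grinding order, the powder probably thawed. Rechill the mortar and spatula for every sample and get the powder into TRIzol while it's still frozen.

Tomorrow I'd redo three poor samples and one good one with the lighter loading and clearing spin, keeping spare powder at −80 °C. If they improve, redo the rest that way, ideally all 18 so the method is consistent. Look at the existing traces as well, because sharp rRNA peaks over a flat baseline can mean the software has simply misjudged a plant sample.

If the same lots stay around 6 despite clean lysates, ask the core to accept them on DV200, ideally above 70%, and use plant rRNA depletion throughout. Dropping those seven could remove the very lots your trial is meant to compare.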